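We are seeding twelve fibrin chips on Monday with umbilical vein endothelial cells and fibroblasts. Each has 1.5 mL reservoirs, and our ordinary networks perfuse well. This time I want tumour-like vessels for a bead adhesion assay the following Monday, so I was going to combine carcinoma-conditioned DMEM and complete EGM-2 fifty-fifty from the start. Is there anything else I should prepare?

Change the ratio before anything else. Fifty-fifty tends to produce such misshapen vessels that beads cannot dependably get through, however convincing the tumour markers look. One part conditioned to two parts fresh is a safer start.

On Monday, use complete EGM-2. On Tuesday, remove supplemental VEGF and FGF from all chips, matching the conditions under which this lower dose works. On Wednesday, introduce the mixture, making the other supplements 1.5-fold in its fresh component. Renew it every second day, and reset a 10 mm head daily in alternating directions. Next Monday, check that 70 kDa dextran crosses before loading beads.

Treat these twelve as a pilot. Give six the conditioned mixture and six a matched mixture using cell-free DMEM with the same serum. As an exception to Tuesday's step, leave three of each on VEGF and FGF, since ordinary networks can do well that way. Choose by perfusion and tortuosity. The ratio has only qualitative backing from one cell line, so dilute further if flow fails or gels peel away.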